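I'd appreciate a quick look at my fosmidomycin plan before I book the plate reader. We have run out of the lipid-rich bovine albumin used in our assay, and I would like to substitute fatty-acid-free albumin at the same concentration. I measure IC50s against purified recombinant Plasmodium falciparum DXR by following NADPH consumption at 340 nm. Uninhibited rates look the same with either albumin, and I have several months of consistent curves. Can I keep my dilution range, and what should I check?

Yes, keep your range and do a routine reagent comparison.

The lipid source matters for fosmidomycin when living parasites can take up prenols, phosphorylate them and continue prenylating proteins despite the drug. In culture, even 10% human plasma provides enough of this material, probably geranylgeraniol, that delipidation tends to lower the IC50 around threefold. That is a rough estimate from limited evidence, and cultures in delipidated plasma or lipid-rich albumin still have some salvage.

Your wells contain purified DXR, and you measure its reaction directly. They have no salvage machinery and no growth to rescue. A downstream prenol cannot restore the inhibited reaction, so you have no reason to shift the series downward or add geranylgeraniol controls. Fosmidomycin also binds albumin very little, which makes a similar IC50 the sensible expectation.

1. Prepare two buffers that differ only in the albumin. Use one enzyme preparation and one drug stock.
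2. Match the substrate, NADPH, divalent metal, pH and temperature. Take particular care with the substrate, DXP, because its concentration affects the apparent potency of fosmidomycin.
3. Put your existing dilution series in both buffers on the same plate. Give each buffer its own uninhibited controls and substrate-free blanks.
4. Preincubate enzyme, NADPH and inhibitor for your usual fixed time, then start with DXP. Inhibition develops slowly, so unequal timing could create a false difference.
5. Measure slopes over the same linear interval, subtract the blanks and normalize to the matching uninhibited rate. Fit both curves and check that each reaches its plateaus.
6. Repeat with fresh dilutions on three days. Calculate IC50(new albumin)/IC50(old albumin) for each day, using your recent control values if no old albumin remains, and compare the geometric mean with your normal assay variation.

If the values agree, record the substitution and continue. If they do not, first check the buffer pH, available metal and drug dilutions.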